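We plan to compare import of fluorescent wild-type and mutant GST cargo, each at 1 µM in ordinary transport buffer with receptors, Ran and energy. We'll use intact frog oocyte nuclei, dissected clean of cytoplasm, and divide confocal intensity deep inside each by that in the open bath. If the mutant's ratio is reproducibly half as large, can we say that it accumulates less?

With any such ratio, ask whether the reference region contains a solid, because extensive surfaces collect protein through many weak contacts. In digitonin-permeabilized cells, cargo clinging to cytoplasmic remnants inflates the denominator and makes import look weak. That is the reason for adding 0.01% Triton X-100 to those assays.

Your nuclei have been cleaned of cytoplasm, however, and your reference is open liquid. Nothing there can build up a layer of bound cargo, so the denominator reports what is in solution. Keep your buffer as it is and read the ratio normally: the mutant would be accumulating less under these conditions.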